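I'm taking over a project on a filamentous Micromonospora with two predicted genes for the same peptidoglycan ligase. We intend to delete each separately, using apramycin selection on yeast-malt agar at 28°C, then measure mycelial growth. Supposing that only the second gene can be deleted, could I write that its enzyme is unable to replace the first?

That claim treats a missing mutant as a growth measurement. However, selection also tests whether cells survive the changeover to a reserve enzyme, which may demand conditions they never need again. I could be underrating the second ligase merely through my choice of agar.

Kitasatospora viridifaciens shows just this asymmetry despite having a competent backup. Its mglA is easily deleted on maltose-yeast extract medium (MYM), whereas murG deletions must first be selected on high-sucrose L-phase medium (LPMA), and then grow normally on MYM. The mechanism is unknown, so for another enzyme and genus this is just a lead.

Before writing anything, I'd retry the first gene on both my agar and LPMA (20% sucrose), keeping each medium through the second crossover. I'd confirm complete loss by sensitive PCR, and only afterwards judge growth on yeast-malt agar.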